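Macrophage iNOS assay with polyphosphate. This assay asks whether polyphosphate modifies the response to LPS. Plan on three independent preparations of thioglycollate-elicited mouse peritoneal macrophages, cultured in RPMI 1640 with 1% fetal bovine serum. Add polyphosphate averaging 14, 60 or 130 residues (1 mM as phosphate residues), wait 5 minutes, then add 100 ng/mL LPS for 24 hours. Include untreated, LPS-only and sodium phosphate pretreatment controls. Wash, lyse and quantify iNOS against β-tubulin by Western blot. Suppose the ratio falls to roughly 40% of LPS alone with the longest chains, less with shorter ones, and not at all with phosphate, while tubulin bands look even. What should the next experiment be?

A day in low serum with LPS and polyphosphate could cost you some cells, so I first considered whether the treated wells simply contain fewer healthy macrophages. But you wash away detached cells and express iNOS per unit of tubulin, so cell loss largely cancels. For death to explain a 60% fall, more than half of the remaining tubulin would have to come from cells that were too damaged to make iNOS yet stayed attached and kept their protein. With even bands, that is unlikely, particularly if you loaded equal fractions of each well.

The other difference is that sodium phosphate doesn't match the polymer's binding of divalent cations. RPMI has only about 0.4 mM each of calcium and magnesium, so 1 mM of residues could bind an appreciable share. However, your chain lengths are matched by residue, and a 14-mer already chelates well. All three should deplete cations to a broadly similar extent, which makes chelation a poor explanation for the extra suppression by long chains.

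I would read this as chain-length-dependent suppression of iNOS induction and next ask whether it occurs at the mRNA level. Treat cells with LPS with or without the 130-mer, keeping the 14-mer and polymer-only wells for comparison, and measure Nos2 mRNA by RT-qPCR at about 4, 8 and 24 hours. Measure nitrite and TNF in the supernatants, and include a routine viability reading from the same plates. If Nos2 mRNA and TNF both fall, look at LPS binding and early TLR4 signalling. If Nos2 falls while TNF is spared, look at the interferon-β and STAT1 arm. If the mRNA is unchanged, turn to iNOS translation or turnover.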